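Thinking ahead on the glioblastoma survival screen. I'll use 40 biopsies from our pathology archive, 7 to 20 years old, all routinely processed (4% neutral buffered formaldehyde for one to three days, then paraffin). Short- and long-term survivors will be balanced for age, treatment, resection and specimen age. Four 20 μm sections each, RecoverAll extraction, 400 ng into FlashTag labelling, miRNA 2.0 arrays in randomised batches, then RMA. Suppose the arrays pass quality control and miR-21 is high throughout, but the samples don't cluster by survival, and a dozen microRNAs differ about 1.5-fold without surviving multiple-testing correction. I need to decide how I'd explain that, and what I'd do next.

I'd report that the screen found no convincing survival-associated microRNA signature. Large, consistent differences are unlikely among the well-measured microRNAs, but modest ones remain possible. The dozen hits are unconfirmed candidates, and the next step is to test a short, prespecified list by RT-qPCR in a larger, independent cohort.

Could the spread in fixation time have hidden a strong signature? Formaldehyde does crosslink and modify RNA, but mature microRNAs are short and survive routine processing comparatively well, and the protease and heat steps release much of the crosslinked material. One to three days in buffered fixative is an ordinary range, with no reason to track later survival. It might add a little scatter, but it is very unlikely to erase large differences. Specimen age is balanced and batches are randomised, while passing quality control and the expected high miR-21 are consistent with usable profiles. I wouldn't blame fixation or repeat the screen because of it.

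The statistics explain the pattern well enough. With about 20 patients per group and an illustrative standard deviation of 0.7 log2 units, a 1.5-fold difference is roughly 2.6 standard errors, giving a p value near 0.01. Testing several hundred to a thousand microRNAs will produce a handful to a dozen such results by chance. A real effect of that size would also usually fail correction. The lack of clustering is unsurprising, because unsupervised clustering follows the largest sources of variation, such as tumour subtype and cellular composition.

I'll report effect sizes with confidence intervals and rank the candidates by signal strength and consistency. For validation, I'll aim for roughly 50 to 80 patients per group, since the selected effects are probably inflated. I'll use stable reference microRNAs, correct for the number of candidates, and adjust for clinical factors, IDH status and MGMT methylation.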